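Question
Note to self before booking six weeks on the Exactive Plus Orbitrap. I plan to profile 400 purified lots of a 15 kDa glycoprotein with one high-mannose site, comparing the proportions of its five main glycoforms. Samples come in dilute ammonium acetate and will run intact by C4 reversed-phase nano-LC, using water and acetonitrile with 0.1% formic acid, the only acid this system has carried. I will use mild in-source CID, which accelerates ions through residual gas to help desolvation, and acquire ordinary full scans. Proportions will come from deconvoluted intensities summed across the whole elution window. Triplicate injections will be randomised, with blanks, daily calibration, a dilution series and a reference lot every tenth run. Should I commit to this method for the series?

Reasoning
Your comparison depends on each mass peak representing a glycoform that was in the vial, so it is worth asking what else could produce the same five peaks.

Adducts are an unlikely source. Ammonium acetate is volatile, the column desalts, and the system has no history of trifluoroacetic acid. Common adducts also miss the 162 Da spacing between your glycoforms. Slight differences in retention are covered by summing the whole elution window, while carryover, drift and saturation are addressed by the blanks, reference lot and dilution series. Neutral glycans on the same protein should ionise similarly enough for comparing lots.

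The in-source CID needs more thought. Glycosidic bonds can break on collision, and a glycoform that loses one mannose has exactly the mass of the next smaller one. Resolution cannot separate them, and C4 will probably not separate the real glycoforms enough to expose a fragment by its retention time. Such loss would repeat across triplicates, persist on dilution and affect the reference lot equally. Every planned check could pass while the proportions were shifted towards smaller glycans and differences between lots were distorted.

Would a mild setting actually do this? Quite possibly not, since an intact 15 kDa protein spreads collision energy over many bonds and generally tolerates gentle activation better than a small glycopeptide. However, formic acid gives highly charged ions, which gain more energy at a given voltage, and nothing in your design shows that your setting is below the threshold.

That takes only a few hours to establish. Inject the reference lot with in-source CID off, then at several steps through and beyond your intended value, leaving everything else fixed. Mannose loss would appear as the largest glycoform's share falling while the smallest rises. If the proportions stay flat through your setting within injection scatter, keep it. Otherwise, drop to a value on the flat part.

I think the method will most likely pass unchanged. Book the six weeks, make that voltage sweep your first experiment, and lock the setting for all 400 lots.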